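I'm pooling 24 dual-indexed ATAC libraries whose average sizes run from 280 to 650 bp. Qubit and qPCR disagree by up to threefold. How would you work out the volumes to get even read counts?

I'd pool by qPCR, then rebalance from a shallow sequencing run. qPCR measures amplifiable molecules, whereas Qubit also counts DNA that won't cluster.

Use each library's average size between about 150 and 1,000 bp, since larger fragments barely cluster. Multiply the qPCR concentration by the standard's length divided by that size, unless your software already has. Repeat any libraries whose dilutions disagree, and bead clean any with adapter dimer.

The volume in µL is the fmol wanted divided by the concentration in nM, so 20 fmol from a 5 nM library takes 4 µL. Predilute anything needing under 2 µL.

Short libraries will still tend to win, so run the pool on a MiSeq Nano or iSeq and multiply each volume by its target read share divided by its observed share. Otherwise, sequence half your depth and correct the remainder.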